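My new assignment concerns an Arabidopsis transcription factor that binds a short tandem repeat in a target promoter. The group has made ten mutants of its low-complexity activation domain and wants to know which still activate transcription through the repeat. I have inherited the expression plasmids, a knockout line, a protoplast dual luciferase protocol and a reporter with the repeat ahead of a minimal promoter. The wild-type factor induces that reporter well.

Wild-type induction tells me the repeat is enough for an intact domain. It doesn't tell me what a weakened domain needs. With EWS/FLI, a low-complexity-domain mutant can seem almost dead on a lone repeat, work fully on the native promoter, and be partly functional at endogenous genes. Help from neighboring factors is an unproven explanation. The evidence is narrow and may not extend to plants, so I will check directly.

1. I will clone the native target promoter, including its repeat and transcription start site, into a promoterless firefly vector. This is the essential addition, because it can reveal activity the inherited reporter misses.

2. I will keep the isolated reporter to test sufficiency, confirm that both carry the same repeat allele, and make a repeat-free version of each.

3. Every mutant goes on both designs from the start, alongside wild type, empty vector and an activation-domain deletion, at comparable protein levels. Retesting only the isolated-repeat hits would discard exactly the mutants I might be misjudging.

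4. For each reporter, I will calculate F as firefly/Renilla divided by the empty-vector ratio, then relative activity as (F_mutant − 1)/(F_wild-type − 1). Replicate variation in the deletion control sets the inactive range. I won't average the reporters, since that would hide disagreement.

5. Working on both means active, working on one means context-dependent, and failing on both means inactive in these assays. I will credit the repeat only where removing it lowers induction.

6. I will put representatives of each class, including negatives, into the knockout line and sequence their RNA. I will compare the fraction of targets restored, and the size and direction of changes, with wild-type complementation, which may itself be incomplete. One promoter cannot speak for all targets, and rescue of the plant's phenotype needs its own test.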